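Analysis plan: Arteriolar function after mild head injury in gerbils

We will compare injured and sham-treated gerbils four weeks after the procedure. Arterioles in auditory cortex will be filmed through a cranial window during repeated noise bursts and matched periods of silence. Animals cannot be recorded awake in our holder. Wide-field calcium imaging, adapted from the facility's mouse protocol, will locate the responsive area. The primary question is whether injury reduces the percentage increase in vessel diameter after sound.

Eligible sessions will use about 1% isoflurane, following brief induction and stabilisation of resting diameter, with no chlorprothixene at any stage. In mice, that sedative can virtually remove evoked dilation despite near-normal wide-field calcium responses. It could thus conceal an injury effect, and calcium signals will not count as vascular quality control. Light isoflurane slows dilation but maintains or increases it. We will log concentrations and flag any above 1.5%, where weakening is reported.

Because the mouse evidence is scant and conflicting, and may not transfer to gerbils, a pilot will come first. It must show adequate anaesthesia and sham responses clearly larger than fluctuations during silence. Otherwise we will revise the preparation before comparing groups. Pilot traces will also fix trial spacing and the peak search window.

The outcome will be 100 × (peak diameter − baseline diameter) / baseline diameter, taken from trial averages in vessels of matched calibre and depth. We will compare per-animal means and tabulate baseline diameter, onset time and peak time. Conclusions will apply to anaesthetised animals only.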